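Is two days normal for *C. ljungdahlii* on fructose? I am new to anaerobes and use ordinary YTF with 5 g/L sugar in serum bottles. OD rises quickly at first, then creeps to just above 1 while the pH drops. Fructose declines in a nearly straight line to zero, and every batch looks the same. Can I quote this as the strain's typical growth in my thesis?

People usually accept repeatable curves and attribute the slowdown to acid, but that overlooks YTF's iron shortage. Your straight fructose line means consumption stopped accelerating while sugar remained. Cells lacking iron keep fermenting but hardly multiply.

Use one starter to inoculate bottles with and without 5.6 mg/L iron(II) sulfate heptahydrate (20 µM), and sample OD and fructose frequently. With iron, expect about one day and substantially denser cultures, though the gain in sealed bottles needs checking. Quote the supplemented values once consumption accelerates right up to exhaustion. If nutrients do not help, investigate pH.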